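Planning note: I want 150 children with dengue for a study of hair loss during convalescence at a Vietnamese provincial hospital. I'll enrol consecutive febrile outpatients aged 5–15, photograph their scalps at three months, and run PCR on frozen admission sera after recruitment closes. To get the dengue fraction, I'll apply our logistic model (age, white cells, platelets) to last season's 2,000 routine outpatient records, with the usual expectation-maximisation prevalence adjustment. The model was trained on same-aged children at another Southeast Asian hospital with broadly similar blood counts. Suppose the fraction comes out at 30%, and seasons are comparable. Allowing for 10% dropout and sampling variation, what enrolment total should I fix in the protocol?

At a dengue fraction of 30% and retention of 90%, each enrolment yields 0.27 evaluable cases, so 556 children give 150 on average. Enrolling 630 gives about 170, with a standard deviation of 11, which covers sampling variation provided that 30% is right.

That figure comes from passing blood counts through a model trained elsewhere. With 2,000 records, sampling error is small, and age range and season are stated to be comparable. The expectation-maximisation step corrects for a different prevalence, but assumes that the predictors have the same distribution at both hospitals within the dengue group and within the non-dengue group.

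Broadly similar counts overall do not establish this. Other local infections may also lower white cells and platelets, and children may present on a different day of illness. The adjustment interprets any such shift as a change in dengue prevalence, and its iterations can amplify a modest calibration error. Since the local records supply no confirmed diagnoses, the error would be invisible. There is also a possible loss between estimate and sample, because routine records with blood counts may favour suspected dengue, whereas the study takes every febrile child.

The enrolled children's sera then go into the freezer. Proper storage should preserve the RNA, but the only evidence capable of correcting the estimate stays unread until recruitment has closed. If the true PCR-positive fraction were 20%, for illustration, 630 enrolments would yield only about 113 evaluable cases, with no way to add more.

A total fixed from this estimate therefore carries a real risk of a large shortfall. The protocol should instead run the already planned PCR in batches during recruitment and stop at 175 confirmed cases, which leaves about 158 after dropout, with a standard deviation of four. That means roughly 585 enrolments if 30% holds, and 875 if the fraction is 20%, with the case count as the number fixed in the protocol.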